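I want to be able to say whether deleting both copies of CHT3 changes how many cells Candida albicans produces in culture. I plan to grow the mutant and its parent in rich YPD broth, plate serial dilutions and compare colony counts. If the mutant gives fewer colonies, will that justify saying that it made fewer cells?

It won't, because this mutant clusters in broth and each cluster makes one colony. I need cells per particle, m, from a few hundred particles of each strain. If it clusters, I'll try for countable starting cells using Winge agar, where no separation defect is evident: 30°C for 24 hours, a 14-hour restreak, then collection, washing and resuspension in PBS. I'll rescore against broth-grown mutant as my clustering control. Separation may not last back in liquid, so I'll measure m again at harvest and multiply each strain's count by its own value.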